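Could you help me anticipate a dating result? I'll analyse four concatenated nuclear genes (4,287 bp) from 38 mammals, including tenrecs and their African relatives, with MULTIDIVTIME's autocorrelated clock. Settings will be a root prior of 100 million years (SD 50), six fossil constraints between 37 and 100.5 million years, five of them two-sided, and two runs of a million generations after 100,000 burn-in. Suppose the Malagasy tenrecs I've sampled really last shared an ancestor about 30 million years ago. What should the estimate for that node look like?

Let's start with what fixes the timescale. The sequences give us branch lengths, which are rate multiplied by time, and the fossils let us separate the two. With five constraints bounded on both sides, we have anchors against both stretching and shrinking the tree.

We might worry that the root prior drags everything towards 100 million years. But an SD of 50 makes it very broad, and its centre is reasonable for a placental root. To move our node from 30 to 40 by simple stretching, it would have to lengthen the tree by a third, which the fossil upper bounds would resist. Its likely effect is roughly a million years or two, and rerunning with a different root mean would show that.

Next we consider rates. Tenrecs probably evolve faster than their large African relatives, and if the model underestimates that acceleration, their long branches will look too old. An autocorrelated clock handles inherited rate differences reasonably well, however, and several sampled tenrecs help it estimate the local rate. We would need an abrupt, largely unrecognised shift for a major error, so this mainly adds uncertainty.

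Provided the two runs agree, we should expect a posterior mean near 30 million years, plausibly within three or four either way, with a 95% credibility interval of roughly 23 to 38. Those figures are rough. The youngest calibration, at 37, places no floor under the tenrec node.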